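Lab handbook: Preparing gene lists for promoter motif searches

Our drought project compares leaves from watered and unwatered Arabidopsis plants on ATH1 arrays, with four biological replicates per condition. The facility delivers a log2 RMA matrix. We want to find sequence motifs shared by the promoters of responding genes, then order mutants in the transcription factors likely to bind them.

A motif search depends on its input list. RMA can leave a bias that changes with brightness, particularly when induction and repression are unequal. This can supply most of a long list of small, significant changes, filling the search with irrelevant promoters.

1. **Plot before testing.** Graph the difference between group means against their average and add a lowess curve. Ordinary scatter plots can hide the trouble.
2. **Examine individual arrays.** Calculate each probe set's reference, r, as its mean across arrays with 25% trimmed from each end to resist outliers. For each array's values x, plot M = x − r against A = (x + r)/2. Tilts, arches or S shapes call for correction. If all plots follow zero, go straight to testing.
3. **Remove control probe sets.** They do not report leaf biology. Call the remaining count N.
4. **Select one stable set.** Rank rows within each array, calculate their rank variances across all eight arrays, and drop the (N − 5000)/4 most variable. Do four rounds in total, leaving 5,000. Re-rank every round, because strong responders displace unchanged genes.
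5. **Fit only that set.** For each array, fit a lowess curve f(A) to M with span 0.25. Including every gene could erase real drought responses.
6. **Inspect the fits.** Curves should track their points. Where intensity coverage is patchy, widen the span toward 0.5 and watch both ends.
7. **Correct every probe set.** Interpolate the curve and take x − f(A). Confirm flatter plots and lower average replicate variance.
8. **Test, then search.** Compare corrected and uncorrected lists before ordering mutants. Motifs resting on vanished hits are doubtful, though not disproved. A fold-change filter is no substitute, since artifactual p-values still make the FDR adjustment optimistic.

This procedure requires many unchanged genes at all intensities. It cannot recover a uniform global shift or remove gene-specific batch effects.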